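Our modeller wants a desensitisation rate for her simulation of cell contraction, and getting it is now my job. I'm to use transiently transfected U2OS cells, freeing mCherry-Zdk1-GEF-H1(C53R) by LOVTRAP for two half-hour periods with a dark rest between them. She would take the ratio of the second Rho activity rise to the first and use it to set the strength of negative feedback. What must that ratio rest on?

It needs the input to reset. If GEF-H1 stays cytosolic through the rest, there's less to release next time, and she would fit feedback to a failure of the switch.

I'll build on NTOM20-CCL-moxBFP-CCL-LOV2, given the anecdotal trouble with clumping and weak recapture on plain TOM20-LOV2. I'll also double my cell count, because only about half reset after long illumination even on the newer anchor. During a rest of at least half an hour, I'll follow mCherry by epifluorescence in cytoplasm away from the nucleus and dense mitochondria. I need to see it drop toward baseline as the mitochondria regain their label.

Why would cargo stay out when LOV2 reverts so quickly? The cause isn't known. Aggregates getting in the way is one guess, but expression levels or long exposure to light and active GEF-H1 could be responsible instead. Checking each cell protects the estimate in any of those cases.

She'll get ratios only from cells with verified recapture, along with a count of those I dropped.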